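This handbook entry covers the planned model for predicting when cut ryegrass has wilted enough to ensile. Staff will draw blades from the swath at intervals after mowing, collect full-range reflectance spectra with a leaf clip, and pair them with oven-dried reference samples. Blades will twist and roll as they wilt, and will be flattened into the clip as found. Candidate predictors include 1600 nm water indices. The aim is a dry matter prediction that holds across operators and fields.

Build the training set from one recorded leaf face, and use that face for prediction too.

1. Unroll each blade and scan its upper face. In durum wheat flag leaves, the lower face reads wetter on 1600 nm indices, perhaps because the faces differ in structure or composition. If rolling changes which ryegrass face gets scanned, the model could learn orientation as a sign of wilting.

2. Before the main collection, scan both faces of about 20 fresh and 20 fully wilted blades. Cut ryegrass need not follow the durum pattern.

3. Calculate each index, and fit PROSPECT 5 to obtain equivalent water thickness. This estimate shows no detectable face effect in durum, making it the first candidate for unidentified faces. It measures water per area, so it still needs calibrating against oven dry matter.

4. Compare each predictor's paired face difference with its fresh-to-wilted difference. A meaningful fraction rules out mixing faces for that predictor.

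5. Train on the upper-face scans. Admit unidentified faces only to a thickness-based model, and only if thickness passes step 4.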